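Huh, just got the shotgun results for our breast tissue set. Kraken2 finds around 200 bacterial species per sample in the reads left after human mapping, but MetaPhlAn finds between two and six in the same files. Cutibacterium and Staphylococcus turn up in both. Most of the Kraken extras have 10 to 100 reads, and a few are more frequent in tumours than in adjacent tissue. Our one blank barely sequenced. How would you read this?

I'd read this as little evidence of bacteria beyond background. Kraken2 overcalls in host-rich samples, while MetaPhlAn needs marker coverage and misses trace organisms. The likely contributors are these:

- Many extras will be misclassified human or low-complexity reads. Filter again against T2T-CHM13, remove low-complexity sequence, and rerun with human in the database, confidence around 0.1 to 0.2 and three minimum hit groups.
- Others will be real contaminant DNA. Cutibacterium and Staphylococcus are classic skin and reagent organisms, so agreement between tools doesn't place them in the tissue. One nearly empty blank can't clear them, because blanks lack the carrier DNA that helps traces through library preparation.
- A few could be resident, but the tumour differences may simply reflect depth, handling or batch. Compare within patients, accounting for total reads and extraction batch.

The quickest test is to BLAST a few dozen reads from each tumour-associated species and map them to its genome. Credible hits scatter across it, whereas artefacts match human or pile up in a few places. Take these reads from your current files, since stringent refiltering (Bowtie2 very sensitive local, mates unpaired) accepts short human matches and may remove scarce real species along with false ones.

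For any credible hits, use targeted qPCR on fresh extractions, alongside several blanks containing clean human carrier DNA, then in situ hybridisation for location. If none survive, report no signal above background, ideally with a spike-in series to establish your detection limit.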